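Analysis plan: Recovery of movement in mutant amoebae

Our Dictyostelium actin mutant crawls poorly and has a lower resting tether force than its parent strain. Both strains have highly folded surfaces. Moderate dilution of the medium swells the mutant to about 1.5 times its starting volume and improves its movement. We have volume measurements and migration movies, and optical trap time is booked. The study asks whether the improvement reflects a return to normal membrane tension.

Neither swelling nor improved movement establishes that tension recovered. Folds can supply area with no lasting tension increase, even when resting tension is low. The primary outcome will therefore be each cell's after-to-before tether force ratio.

1. We will set the prediction from area demand. For roughly spherical cells, A/A₀ = (V/V₀)^(2/3), so this swelling requires about 30% more apparent area. We will estimate each strain's reserve from surface imaging. If it comfortably exceeds demand, the predicted force ratio is 1.0 for both strains.

2. We will pull tethers from the same cells before and after dilution, with isotonic sham exchanges to reveal handling effects. Volume will be measured separately, matching the timing and substrate of the migration assay.

3. We will analyze log force ratios against the sham and report 95% confidence intervals. We define a 10% force rise as the smallest that matters and will use pilot variability to choose enough pairs to exclude it. An interval spanning both no change and that rise is inconclusive. Arp2/3 inhibition in the parent strain will test sensitivity.

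4. We will calculate apparent tension as T = F²/(8π²κ), where F is tether force and κ is bending rigidity. At constant κ, 10% more force means 21% more tension. This quantity includes membrane–cortex adhesion.

5. If force is flat, we will test stronger dilutions to find where it rises, checking integrity by dye exclusion.

6. We will consider tension an explanation only if it changes at the dilution that improves movement. Otherwise, we will examine shape, curvature and osmotic side effects, using confinement as an independent deformation.

The prediction rests on neutrophil-like cells, in which unfolding was inferred, and reports from other laboratories are mixed. It must be checked in each strain. Small or brief rises may escape our measurements.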